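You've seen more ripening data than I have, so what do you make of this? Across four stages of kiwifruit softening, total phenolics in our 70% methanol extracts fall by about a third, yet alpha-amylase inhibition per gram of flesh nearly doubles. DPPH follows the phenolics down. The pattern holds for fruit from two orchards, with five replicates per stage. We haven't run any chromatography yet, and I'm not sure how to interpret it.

My reading is that bulk phenolics probably aren't driving the inhibition. DPPH and Folin measure much the same reducing chemistry, so their agreement adds little. Two orchards make the trend convincing, but a ripening-related assay artefact would replicate just as well.

My first suspect is a non-phenolic component that becomes more extractable as the tissue softens. Kiwifruit solubilises plenty of pectin and contains abundant proteins, including the protease actinidin, which might attack your amylase. Aqueous methanol leaves most of this behind, but not necessarily all. Next comes assay interference, since sugars rise sharply during ripening. With DNS detection, uncorrected sugar lowers apparent inhibition, but subtracting large blanks near the reader's limit can distort it either way. Third, a minor, potent phenolic could rise while the total falls, particularly as Folin also counts kiwifruit's abundant ascorbate.

I'd check the assay first, using just the firmest and softest stages. Measure pH in the complete reaction, run enzyme-free blanks for each extract, and test a mock extract with matched sugars, acids and ascorbate. If the mock inhibits or the blanks are high, use stronger buffer and a chromogenic substrate such as CNPG3. Check dry matter too, though water loss is unlikely to explain a doubling.

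Then remove the methanol and pass both extracts through rinsed 3 kDa spin filters. Assay the washed retentate, filtrate and recombined pair at equal flesh equivalents, using several dilutions because percentage inhibition isn't linear with dose. If the extra activity is retained, loss on boiling suggests protein, loss with 10 µM E-64 points to actinidin, and loss after pectinase implicates pectin. Give each treatment its own blank. If it passes through, separate it on C18. Activity in the water wash suggests sugars or acids, while activity in the methanol eluate makes HPLC worthwhile.

For now, you can report that inhibition rises during softening despite falling Folin values, and leave the inhibitor unassigned.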